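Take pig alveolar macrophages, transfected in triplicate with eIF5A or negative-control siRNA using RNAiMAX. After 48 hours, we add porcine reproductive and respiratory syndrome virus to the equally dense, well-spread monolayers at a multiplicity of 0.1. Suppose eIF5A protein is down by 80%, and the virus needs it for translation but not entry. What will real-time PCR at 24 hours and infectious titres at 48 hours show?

Let's draw the two wells side by side. Both get the same lipid, a short RNA duplex and the same inoculum. Because the monolayers are equally dense and well spread, we have matched the virus dose per cell, and entry should be similar. The paths split when the incoming positive-strand genome has to be translated to make replicase. Less eIF5A means less replicase, so we get less genomic and subgenomic RNA as well as less protein. At a multiplicity of 0.1, only about a tenth of the cells start out infected, and the deficit compounds as the virus spreads.

What else might differ? Macrophages can respond to transfected RNA with interferon, and that response depends partly on sequence, so our control cancels only the shared part. To hide the effect, though, the control duplex would have to be about as antiviral as losing 80% of a required factor, which is unlikely. Depletion could also harm the cells or shift our PCR reference gene. But explaining a severalfold drop in yield through cell loss would take the loss of most of the monolayer, and its condition at infection gives us no reason to expect that.

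We should also ask whether the wells are at the same stage when sampled. By 48 hours, the control infection may be running out of cells while the slower one keeps growing. That could narrow the gap, but closing it would require nearly normal total output from depleted cells, and knockdown generally persists for days in these barely dividing macrophages.

So we expect clearly less viral RNA at 24 hours and lower infectious titres at 48 hours in the eIF5A knockdown wells. As a rough estimate, RNA will be down severalfold and titres severalfold to tenfold or more, with the remaining eIF5A still supporting detectable replication.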